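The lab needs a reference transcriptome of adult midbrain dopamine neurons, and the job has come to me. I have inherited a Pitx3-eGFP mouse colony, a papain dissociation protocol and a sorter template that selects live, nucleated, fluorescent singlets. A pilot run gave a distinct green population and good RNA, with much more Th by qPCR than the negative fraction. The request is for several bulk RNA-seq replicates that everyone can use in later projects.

What catches my eye is that Pitx3 is the only identity marker in the whole sort. It also labels mostly medial neurons with little Dat (Slc6a3), and about half of those appear glutamatergic or GABAergic instead of dopaminergic. Adult preparation can inflate the Dat-low share from roughly a tenth to over half, so a quarter or more of my tube might be non-dopaminergic. These healthy cells would pass every existing gate, and the Th result would still look reassuring.

My order of work will be as follows.

1. I will agree with the lab that the reference covers Dat-high neurons, and document that it misses Th-positive, Dat-low subtypes.

2. I will tally reporter, TH and Slc6a3 overlap in sections from mice of the same age, sampling the entire midbrain including its midline.

3. Most importantly, I will cross in a Dat-Cre-driven red reporter and require both colours after the scatter, singlet and live nucleated gates. If breeding is impossible, I will sequence index-sorted cells and add up each mouse's counts from clusters positive for Th, Slc18a2 and Slc6a3, holding Dat-low clusters separately. I will not assume that brighter GFP means dopaminergic unless the index data show it.

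4. I will validate the sort one cell at a time, searching an aliquot for Th-negative cells that express Nxph4 with Slc17a6, or Gad2 with Slc32a1. The missing Th matters, since dopamine neurons can share those markers.

5. I will compute relative recovery, [s/(1−s)]/[t/(1−t)], from each group's sorted fraction, s, and tissue fraction, t. For illustration, s = 0.5 and t = 0.1 would give nine. Tissue counts will supply abundances and any subtype weights. Severe losses would make me consider nuclei, with the same check.

Evidence for the size of this distortion is thin, so only my own counts will go into any correction.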